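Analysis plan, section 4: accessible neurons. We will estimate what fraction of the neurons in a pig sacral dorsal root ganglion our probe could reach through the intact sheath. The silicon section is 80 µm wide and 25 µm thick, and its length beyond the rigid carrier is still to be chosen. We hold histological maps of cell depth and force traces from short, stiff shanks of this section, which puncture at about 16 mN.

Reach depends on the longest shank that enters without buckling. We will calculate L = (π/K)√(EI/F), with E = 169 GPa, I = wt³/12, puncture force F and the fixed-free factor K = 2, because even pointed tips can slide on a rounded, mobile ganglion. This gives about 1.6 mm. Assuming a pinned tip (K = 0.7) would promise 4.7 mm and exaggerate coverage.

We will shorten further for force scatter and fabrication tolerance, subtract carrier clearance, and count cells within the remaining depth. Because the limit itself is untested, filmed insertions into fresh ganglia will check the chosen length.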